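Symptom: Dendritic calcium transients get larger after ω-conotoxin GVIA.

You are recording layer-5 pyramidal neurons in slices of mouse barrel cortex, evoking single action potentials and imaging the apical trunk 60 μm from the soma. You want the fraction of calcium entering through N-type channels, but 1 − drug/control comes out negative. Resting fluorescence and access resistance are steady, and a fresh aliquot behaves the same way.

Such traces arise when N-type channels supply the calcium that opens BK potassium channels. Blocking them slows repolarization, and the wider spike admits more calcium through other channels. The signal can rise by about a quarter, hiding the lost N-type influx.

To resolve it, take these steps.

1. Image voltage at the same site with JPW1114 at 20 kHz, using identical drug delivery. Average about four trials per condition in 8–10 cells.
2. Compare spike heights, align the peaks, and subtract control from drug. Widening above prestimulus noise within 0.5 ms of the peak suggests tight BK coupling.
3. Apply 1 μM iberiotoxin, then add conotoxin. Calculate 1 − (signal with both)/(signal with iberiotoxin). If the rise becomes a fall, coupling is supported. This fraction describes the broadened spike.

Repeat the voltage check for every blocker. ML218 plus NNC 55-0396 can shrink this spike, so a calcium loss with them does not establish substantial T-type influx. Findings vary between labs, so confirm the size and direction of each effect in your preparation.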